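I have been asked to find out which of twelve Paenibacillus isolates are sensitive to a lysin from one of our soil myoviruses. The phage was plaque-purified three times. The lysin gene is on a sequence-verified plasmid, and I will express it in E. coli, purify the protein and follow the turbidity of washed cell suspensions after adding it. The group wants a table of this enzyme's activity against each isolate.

A lysis result belongs to everything in the tube that was added to the cells. With phage lysates, that matters because a soil myovirus stock can still contain two unrelated phages after three plaque purifications. If I were spotting the lysate on these isolates, I would assemble its reads first and credit the host range to the stock until I saw a single phage genome.

What goes into my wells, though? It is purified protein, made in E. coli from one cloned gene whose sequence has been checked. The lysate never enters the assay. Even if it held another phage, that phage would have no route into my enzyme preparation, and my table makes claims only about the enzyme. Sequencing the stock would not change a single entry.

So the ordinary design will do. I will match starting turbidities, add the same protein concentration to each suspension, and run replicates alongside buffer-only controls. I will subtract the control's rate of decline and report the remaining rate as this lysin's activity on each isolate.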